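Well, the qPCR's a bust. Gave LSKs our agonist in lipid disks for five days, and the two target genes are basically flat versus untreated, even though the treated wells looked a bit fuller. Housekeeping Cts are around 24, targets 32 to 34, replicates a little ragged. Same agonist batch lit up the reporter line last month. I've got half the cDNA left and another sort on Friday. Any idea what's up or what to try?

My best bet is that day five missed the response, and your assay is too near its limit to show what's left. Target induction often peaks within hours, then fades through feedback, agonist decay and differentiation. At Cts of 32 to 34, sampling noise can also hide a twofold change.

The fuller wells don't prove the agonist worked. Empty apoA-I/phospholipid disks can raise LSK culture counts themselves, at least in serum and SCF, and an untreated control can't separate that from signaling. It's also possible that the prep has faded since last month, or that LSKs lack the receptor or use different targets from the reporter line.

Before Friday, retest the actual disk prep on the reporter line in your LSK medium. Check the primers on a dilution series of positive mouse cDNA, with melt curves and no-RT controls. If they pass, use some remaining cDNA for the receptor and a better target, with 10 to 14 cycles of targeted preamplification if needed. I wouldn't spend it on a straight repeat.

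For Friday, I'd do this:

- Compare buffer, matched empty disks and loaded disks, plus free agonist or a known pathway activator if you have one.
- Rest the cells for a few hours, treat, and harvest at about 4 and 24 hours. If cells are short, keep the early point.
- Aim for 5,000 to 10,000 cells per sample, with a low-input RNA kit and two reference genes.
- Keep triplicate wells of 500 to 1,000 cells per condition for day-five bead counts and LSK staining.

Early induction over empty disks means timing was the problem. If only the free agonist or activator works, remake the disks and check loading and dose. If nothing works despite good primers, try different targets or a proximal protein readout by flow. And if empty and loaded disks boost counts equally, the growth comes from the carrier, which deserves its own titration.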